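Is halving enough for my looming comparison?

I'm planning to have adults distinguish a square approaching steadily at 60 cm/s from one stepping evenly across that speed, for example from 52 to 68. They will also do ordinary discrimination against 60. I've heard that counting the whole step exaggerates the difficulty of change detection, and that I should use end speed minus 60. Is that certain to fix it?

Yes, it removes the doubling. Your example steps by 16, but the squares differ by 8, and using 16 makes equally sensitive people seem about 1.4 to 2 times worse. Compare end speed minus 60 with the ordinary increment at the same accuracy, and give whole steps as a second analysis.

It cannot guarantee that a tie means equal sensitivity. Chances are your viewers will compare beginning or ending speeds, though inefficient step detection could also produce a tie. Report a tie as no evidence of a deficit, and claim one only if the rescored threshold is reliably higher.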